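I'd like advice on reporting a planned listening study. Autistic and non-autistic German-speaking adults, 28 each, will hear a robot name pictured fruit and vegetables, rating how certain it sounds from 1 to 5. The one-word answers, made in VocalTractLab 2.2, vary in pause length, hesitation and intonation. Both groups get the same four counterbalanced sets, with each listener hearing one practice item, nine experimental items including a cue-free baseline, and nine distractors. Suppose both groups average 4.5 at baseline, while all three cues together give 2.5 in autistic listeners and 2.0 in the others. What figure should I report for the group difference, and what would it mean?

I would start with how far the cues move each group from its own baseline. Autistic listeners fall from 4.5 to 2.5, a drop of 2.0 points, while the others fall from 4.5 to 2.0, a drop of 2.5. Both groups hear the same counterbalanced sets, so the particular words should not favour either.

Could the synthetic voice be less natural or intelligible to one group? If that lowered perceived certainty generally, I would expect it to show at baseline, where the groups agree, and a constant offset would cancel in the drops anyway. To explain the gap, it would have to act selectively on the cued answers, by half a point. With familiar single words supported by pictures, and both groups responding strongly to the cues, that seems unlikely.

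I also wonder whether autistic listeners might simply use the ends of the scale less. Their cued mean is closer to the midpoint, but their baseline is just as far above it as the other group's, which argues against a general reluctance to give extreme ratings. Both cued means also sit at least a point above the floor.

I would therefore report a group difference in the cue effect of 0.5 points on the five-point scale, with drops of 2.0 in autistic and 2.5 in non-autistic listeners. I would give the four means and the confidence interval for that group by condition interaction, since the means alone cannot show whether it is distinguishable from zero. It would mean that both groups heard the combined cues as clear uncertainty, with autistic listeners lowering their ratings of this robot voice somewhat less. It applies to the three cues together, and does not identify which cue is responsible or make either group's judgement more accurate.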